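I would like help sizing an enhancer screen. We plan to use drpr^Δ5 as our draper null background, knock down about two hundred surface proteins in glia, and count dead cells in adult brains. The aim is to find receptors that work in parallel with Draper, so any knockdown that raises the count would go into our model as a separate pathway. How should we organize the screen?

Most people would confirm blank Draper staining and start crossing. However, calling a hit parallel assumes that Draper activity is absent. If any remains, an enhancer could lie in the same pathway.

Δ5 stains negative, yet adult heads give Western bands matching Drpr-II and Drpr-III. Their identity and activity are unresolved, and Δ5 has a strong brain phenotype. Changing to drpr^CR1 would not settle matters, because that frameshift keeps short isoforms.

Validate the background before sizing anything. Probe head lysates with 5D14 at 1:500, including wild type and a confirmed protein null if you can obtain one. Next, compare dead cell counts among wild type, Δ5 homozygotes and Δ5 over a draper deficiency, all at your screening age. An unchanged count leaves residual activity possible, so hits would still need confirming in a verified null before you call them parallel.

A higher count suggests that Δ5 retains function. Your first move then is to delete an exon shared by all isoforms, verify protein loss and score that line. Use its counts to size the screen.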